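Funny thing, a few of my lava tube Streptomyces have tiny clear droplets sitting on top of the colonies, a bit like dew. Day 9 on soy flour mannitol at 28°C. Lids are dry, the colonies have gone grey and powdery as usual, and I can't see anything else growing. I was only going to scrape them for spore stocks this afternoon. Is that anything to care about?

No, that sounds perfectly healthy. Many Streptomyces exude droplets as they sporulate, especially on rich media like soy flour mannitol. They are mostly water with some secreted metabolites, and they bead up because the aerial growth is water repellent. Grey and powdery at day 9 means you can harvest this afternoon.

- Scrape as usual, droplets included. If the spores resist wetting, use sterile 0.05% Tween 80.
- Filter through sterile cotton wool, spin down and discard the supernatant, which takes the exudate with it.
- Resuspend in 20% glycerol and freeze aliquots at -80°C.

Photograph the plates first and note which strains do it, since the droplets can contain antibiotics and may be worth sampling if you ever screen for activity.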